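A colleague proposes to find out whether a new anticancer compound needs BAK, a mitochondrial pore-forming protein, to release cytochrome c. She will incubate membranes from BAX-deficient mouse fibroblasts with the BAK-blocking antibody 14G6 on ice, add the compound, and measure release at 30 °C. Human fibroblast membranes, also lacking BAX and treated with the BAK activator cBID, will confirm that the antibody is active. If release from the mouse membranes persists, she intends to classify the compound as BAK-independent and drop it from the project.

The antibody step for the mouse membranes should take place at 30 °C, before the compound goes in. In fibroblast membrane fractions, 14G6 needs that warmth to bind and block mouse BAK efficiently, even though ice is adequate for human BAK. As designed, the experiment would leave mouse BAK poorly inhibited, and a compound acting entirely through BAK could be discarded. The human control would give no warning.

The revised experiment should run as follows.

1. Prepare matched mouse and human samples for pre-incubation on ice and at 30 °C. Begin with 0.1 mg/mL 14G6 for 30 minutes, a starting point taken from the ice procedure.

2. At both temperatures, include tubes without antibody, without any trigger and without either. Add mouse samples that will receive cBID, since these show how well mouse BAK itself has been blocked.

3. After pre-incubation, add compound, cBID or vehicle, and assay everything together. Judge each inhibition against the antibody-free tube with the same membranes, trigger and pre-incubation temperature.

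4. Inspect the tubes that were only warmed. If they leak, repeat with less time or a lower temperature.

5. Use the mouse cBID samples to settle the conditions. Take the warm step when it blocks clearly better, and retain ice only if it blocks just as well. If neither works, lengthen the pre-incubation, then increase the antibody, and examine binding by native gel shift. The compound cannot be classified until this control works.

6. Read the compound under those conditions, and give the temperature in the report. A clear fall in release supports a role for BAK.

Whether 14G6 silences mouse BAK entirely is unsettled, so leftover release does not by itself demonstrate another route. She should keep the compound if the antibody suppresses its effect, and otherwise test it on membranes lacking both BAK and BAX before dropping it.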